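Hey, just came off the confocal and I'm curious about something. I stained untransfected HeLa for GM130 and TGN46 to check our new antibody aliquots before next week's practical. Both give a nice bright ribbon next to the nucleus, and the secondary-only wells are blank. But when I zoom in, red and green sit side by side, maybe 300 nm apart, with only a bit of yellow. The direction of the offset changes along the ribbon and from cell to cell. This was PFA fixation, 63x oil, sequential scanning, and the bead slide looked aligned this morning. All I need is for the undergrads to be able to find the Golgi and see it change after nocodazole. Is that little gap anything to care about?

No, that gap is just what you should see. GM130 marks the cis face of the Golgi and TGN46 marks the trans-Golgi network, so they sit a few hundred nanometres apart on opposite sides of the stack. The direction changes because the ribbon twists, whereas misaligned channels would shift neighbouring structures the same way. Your aliquots are working nicely.

For the practical:

- Nocodazole at about 10 µM for two hours at 37 °C usually turns the ribbon into obvious scattered ministacks. Include a DMSO control.
- Add DAPI so students can find the nucleus first and look beside it.
- Expect red and green to stay side by side after treatment, often more clearly, because ministacks keep their polarity.

Save today's image for the handout, as it's a good illustration of the Golgi's two faces.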